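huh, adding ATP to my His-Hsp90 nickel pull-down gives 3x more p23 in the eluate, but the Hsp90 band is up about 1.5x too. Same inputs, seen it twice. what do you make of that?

It looks like a real increase, which fits, since p23 prefers the closed, ATP-bound state. For now, report threefold more p23 with the 1.5-fold rise in Hsp90 alongside. Dividing to get twofold could cancel part of the effect if binding itself keeps Hsp90 on the beads. The extra Hsp90 has three likely explanations:

1. ATP improves capture or retention, perhaps because closed or p23-bound dimers hold the resin better through imidazole washes. Less Hsp90 in the flow-through and washes would support this. Run Hsp90 alone with and without ATP to see whether the rise needs p23.

2. The ATP addition changes the buffer. Unneutralized stocks are acidic, and nickel binding is sensitive to pH. Check the final pH, use neutralized ATP and keep 5 mM MgCl2 in both tubes.

3. ATP reduces how much Hsp90 sticks or aggregates on the beads, so more elutes. Boil the eluted beads in sample buffer, and if more remains without ATP, add 0.01% NP-40.

Next time, I'd load one batch of beads, wash, then split it between no nucleotide, ADP, ATP and AMP-PNP, each with and without p23. Include p23 on bare beads with and without ATP. AMP-PNP should support binding, while ADP should stay near baseline. Incubate at 30 °C to help closure, and keep nucleotide in the washes.

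Run a twofold dilution series of the ATP eluate too. A nearly saturated Hsp90 band would understate the bait increase. If it's linear and a third repeat agrees, report background-subtracted p23 at fixed Hsp90 input. Treat it as semiquantitative, since it reflects both binding and retention.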